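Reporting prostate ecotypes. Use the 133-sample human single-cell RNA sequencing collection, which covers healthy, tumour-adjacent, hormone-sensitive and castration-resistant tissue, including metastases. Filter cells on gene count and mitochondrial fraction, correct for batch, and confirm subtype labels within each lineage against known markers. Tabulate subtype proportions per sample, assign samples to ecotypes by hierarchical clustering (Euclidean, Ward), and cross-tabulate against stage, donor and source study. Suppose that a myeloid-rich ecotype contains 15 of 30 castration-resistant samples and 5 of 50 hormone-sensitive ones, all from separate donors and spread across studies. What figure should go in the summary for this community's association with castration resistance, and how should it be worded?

Report a prevalence ratio of 5, with the counts: "A myeloid-rich ecotype, defined by Ward clustering of cell subtype proportions, was associated with castration resistance. It occurred in 50% of castration-resistant samples (15/30) and 10% of hormone-sensitive samples (5/50), making it five times as common (approximate 95% confidence interval, 2 to 12)."

The prevalence ratio is preferable to the odds ratio of 9, which readers may mistake for nine times as common. Separate donors justify treating the samples as independent, and their spread across studies argues against one dataset producing the pattern. Use "associated with" because the comparison is cross-sectional.

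Might another clustering algorithm erase the finding? It would probably reassign some borderline samples, but the underlying myeloid proportions would stay the same, and stage played no part in drawing the boundaries. Closing a gap of 40 percentage points would take the equivalent of 12 of the 15 resistant samples leaving the group while all five sensitive ones stayed. Ordinary boundary shifts are unlikely to do that, so naming the method is sufficient.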